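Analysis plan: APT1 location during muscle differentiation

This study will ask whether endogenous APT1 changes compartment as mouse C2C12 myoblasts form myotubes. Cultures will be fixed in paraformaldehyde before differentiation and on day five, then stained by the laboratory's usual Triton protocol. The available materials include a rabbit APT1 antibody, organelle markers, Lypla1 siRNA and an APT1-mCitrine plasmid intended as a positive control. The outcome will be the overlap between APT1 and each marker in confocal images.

We will first stain control and APT1-depleted cells at both stages, comparing Triton with SDS and heat retrieval, and accept only signal that depletion removes. In human cell lines, routine staining can miss APT1 while retrieval reveals a mainly mitochondrial pattern. Results are mixed across laboratories, so our own comparison will decide the method for these mouse cells.

All coverslips will receive 3% paraformaldehyde (20 minutes, 37°C) and then 50 mM ammonium chloride (10 minutes), with three PBS washes after each. The standard arm will receive 0.1% Triton for 5 minutes. The retrieval arm will spend 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, initially at room temperature, and will then be heated, fully immersed, at 95°C for 5 minutes.

Both arms will be washed three times and blocked overnight in 0.5% BSA in PBS. The primary antibodies will be rabbit anti-APT1 (Abcam 91606, 1:500) and an anti-TOM20 raised in another species. Primary and secondary incubations will each last 30 minutes at room temperature and end with three washes.

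A specific signal with Triton will mean that we retain Triton, and a specific signal with retrieval alone will mean that we adopt retrieval. Conflicting specific patterns will be resolved by fractionation. Failure in both arms will prompt a blot for expression and depletion, followed by a different antibody.

Any statement about the proportion of APT1 in a compartment will come from fractions blotted by cell equivalents, as retrieval could exaggerate the mitochondrial share.

The mCitrine construct will be dropped as a reference for location, because that tag causes a Golgi and plasma membrane pattern in human cells. We will apply the selected protocol to both stages and compare marker overlap using the endogenous signal.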